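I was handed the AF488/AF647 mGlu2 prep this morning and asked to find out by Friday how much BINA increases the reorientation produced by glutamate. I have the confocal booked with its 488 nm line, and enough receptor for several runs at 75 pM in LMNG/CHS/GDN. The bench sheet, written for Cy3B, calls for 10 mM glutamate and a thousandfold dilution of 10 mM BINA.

That would give me 10 µM BINA, which suits green excitation but adds fluorescent background at 488 nm. I cannot subtract my way back to bursts I never detected. I will dilute a 1 mM stock instead, giving 1 µM with unchanged solvent. With glutamate saturating, I expect recognizable bursts and complete reorientation. Since this is only a working value from one setup, I will check blanks with and without BINA against my burst threshold, and make sure our Cy3B reorientation sensor reaches the same active fraction at either dose.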